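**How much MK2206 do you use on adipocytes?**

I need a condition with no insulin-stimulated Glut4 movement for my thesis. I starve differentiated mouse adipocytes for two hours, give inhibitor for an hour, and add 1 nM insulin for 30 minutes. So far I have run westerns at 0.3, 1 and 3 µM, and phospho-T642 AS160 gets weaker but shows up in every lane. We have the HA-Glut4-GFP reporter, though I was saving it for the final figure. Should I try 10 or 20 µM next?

**Best answer**

Use the reporter now, and let surface Glut4 pick your dose. You may already have more drug than you need. A substantial T642 band can survive in cells whose translocation is completely blocked, so climbing until it vanishes just invites off-target effects.

Keep your timings and run vehicle plus half-log steps from 0.01 to 10 µM, all with and without insulin. Stain HA without permeabilizing, subtract background, and get HA/GFP for roughly 50 cells per condition on at least three occasions. Work out the insulin-minus-basal difference at each dose as a percentage of the vehicle difference. Take the first dose under a cutoff you set beforehand, say 5–10%. Around 1 µM will probably do.

Next, express Akt2-W80A at roughly native levels. It resists MK2206, so it should bring back normal translocation at your dose while changing nothing without drug. That ties the block to Akt, which a viability stain cannot do. Its resistance is only established up to 1 µM.

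Experience varies between labs, so blot sister wells to see whether your cells show the gap.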